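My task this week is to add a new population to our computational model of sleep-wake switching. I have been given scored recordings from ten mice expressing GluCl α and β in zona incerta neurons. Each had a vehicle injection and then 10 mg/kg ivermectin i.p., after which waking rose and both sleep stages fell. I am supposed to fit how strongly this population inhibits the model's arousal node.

Any weight I fit would assign the entire sleep loss to these neurons. Yet that much ivermectin can promote waking and suppress NREM and REM in mice with no working channel. I cannot even establish the connection's sign, and there is no standard correction to subtract. I will report that the recordings resemble the drug's own effect and leave the population out for now.

To get a usable fitting target, I will request a repeat with surgically matched β-only mice. The likely dose is 5 mg/kg, because 2.5 mg/kg may not change sleep even with both subunits. That window is not well established, so we must show tightly bounded control responses and confirm silencing on day two.

I need four days of recording after vehicle and then after ivermectin, matched for circadian time and split by day and lighting phase. My target will be the ivermectin-minus-vehicle change in α/β mice minus the same change in controls. I will test that interaction and carry its uncertainty into the fitted weight.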